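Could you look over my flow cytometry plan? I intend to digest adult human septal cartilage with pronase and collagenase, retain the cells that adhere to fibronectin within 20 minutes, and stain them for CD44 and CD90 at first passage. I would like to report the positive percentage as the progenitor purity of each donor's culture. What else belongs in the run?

Add unattached and unsorted cultures from the same donors. Most septal cells are CD44 and CD90 positive by first passage, selected or not, so that percentage cannot measure progenitor purity.

Stain some fresh digest as a baseline. Count attachment on fibronectin, with BSA wells to reveal nonspecific sticking, and expect fibronectin to retain about half the cells. Grow all three populations identically, then stain with the same panel and gating controls. A shared rise points to culture. A shift in attached cells alone might reflect either selection or fibronectin exposure.

For any claim of better cells, compare matrix production, type I and II collagen expression, and bone, fat and cartilage differentiation across all three. Experience with this selection varies among labs, which makes your own comparison necessary.

Will these controls definitely settle whether you have enriched progenitors? No. They expose changes caused by culture, but cannot make these markers specific. Report your cells as fibronectin-adherent septal cells, show the controls beside them, and drop the purity figure.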